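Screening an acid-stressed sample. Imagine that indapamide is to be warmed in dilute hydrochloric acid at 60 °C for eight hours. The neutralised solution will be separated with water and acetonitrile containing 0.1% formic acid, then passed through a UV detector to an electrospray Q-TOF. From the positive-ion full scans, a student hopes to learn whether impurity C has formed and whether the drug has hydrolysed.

The customary step is to extract the calculated [M+H]⁺, m/z 149.1073, but this can miss most of impurity C, which may appear predominantly at 147.0917. Plot both masses at ±0.003 Da, beginning with a low-collision-energy run of a just-dissolved standard.

When both ions coincide with the standard's main UV peak, the hydrogen is probably lost after the column. Try 147.0917 first, and keep the ion with the better reproducible signal-to-noise in spiked sample. When 147.0917 stands alone, verify the standard by NMR or a new lot before using it. When it is absent or elutes separately, use 149.1073.

Assign the sample peak by retention time, because the protonated aminoindole degradant has the same formula as the lighter ion, C9H11N2⁺.

Acid hydrolysis can also proceed without leaving detectable impurity C. Add a negative-mode run for 4-chloro-3-sulfamoylbenzoic acid at 233.9633, and compare product amounts with the loss of parent. If that acid has formed as indapamide has fallen, conclude that hydrolysis occurred, even if both impurity C traces are empty.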